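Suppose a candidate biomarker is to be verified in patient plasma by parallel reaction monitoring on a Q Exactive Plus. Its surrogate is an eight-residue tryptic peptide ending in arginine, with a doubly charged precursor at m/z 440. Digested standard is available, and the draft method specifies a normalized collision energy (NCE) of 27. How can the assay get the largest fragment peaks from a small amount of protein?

A fragment's peak area depends on how many precursors enter the collision cell, what fraction break to form it, and how much of it reaches the detector. Hold the injected amount and other settings fixed, and a plot of area against energy reveals the most productive setting.

The customary estimate of direct collision energy (CE) for a doubly charged ion is:

CE ≈ NCE × (m/z ÷ 500) × 0.9 = 27 × 0.88 × 0.9 ≈ 21.

Yet on this instrument, peptides of this length, charge and ending usually peak at CE 10-12. Smaller ions need less energy, but the formula already allows for m/z. The remaining twofold gap may reflect cleavage so easy that surplus energy destroys useful fragments.

It follows that a search from 18 to 24 samples only the falling side of such a curve. The search has to begin at the instrument minimum of 10 and rise by 2 per injection until signal clearly declines. One workable score is the summed area of the ten strongest fragments from about 50 fmol of standard. A curve that only descends has its maximum at the instrument limit.

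Check the fragments for interference in plasma digest, and adopt CE 10 unless a higher step yields more clean signal.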